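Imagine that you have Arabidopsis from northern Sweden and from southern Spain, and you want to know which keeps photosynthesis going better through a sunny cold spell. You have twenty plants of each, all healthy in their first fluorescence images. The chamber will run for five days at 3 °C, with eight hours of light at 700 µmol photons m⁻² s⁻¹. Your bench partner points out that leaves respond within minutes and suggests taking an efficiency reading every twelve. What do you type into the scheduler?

Type sixty. Every reading hits the leaf with a saturating flash, and doing that more than hourly for days in the cold can substantially inhibit the plant. Your partner will object that the flashes add less than one percent to the day's light. True, but the total is a poor guide. Each flash may swamp the electron carriers just when carbon fixation and repair are sluggish. Efficiency would drop, and you would blame the weather.

Now, the evidence here is slim. We don't know the exact threshold, the size or the mechanism. So set aside plants that share the cold and light but get flashed only before dawn. Compare Fv/Fm every morning and ΦPSII just once, at the end. If your hourly plants do worse, widen the gap. To go faster, you first need all five days of a pilot, with your own flashes, to show no cost. Your partner can study rapid responses on other plants.

Here is the routine. Step the light up, give the plants a day to adjust, record a warm day, and then cool. Before each dawn, measure Fo and Fm. Fv/Fm is (Fm − Fo)/Fm. Each hour in the light, measure F′ and Fm′. ΦPSII is (Fm′ − F′)/Fm′, and nonphotochemical quenching is Fm/Fm′ − 1. Remember that the morning's Fm hides any quenching that survived the night.

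Do you want to split that quenching? After each reading, give two minutes of darkness and flash again for Fm″. Resist waiting longer, because that can be stressful too. The fast part is Fm/Fm′ − Fm/Fm″. The slow part, Fm/Fm″ − 1, combines photoinhibition, zeaxanthin-related quenching and chloroplast movement.

Finally, carry reference lines through every repeat, and estimate how much variance comes from run and how much from genotype. Where run dominates, don't trust your comparison of Sweden with Spain.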